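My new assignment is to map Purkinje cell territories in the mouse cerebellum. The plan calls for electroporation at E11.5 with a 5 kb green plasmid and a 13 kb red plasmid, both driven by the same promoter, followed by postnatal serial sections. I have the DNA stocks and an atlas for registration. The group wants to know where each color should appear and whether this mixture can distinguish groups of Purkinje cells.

I should start with which cells each plasmid can reach. In cortex, larger plasmids favor later-born, superficial neurons, while smaller ones also label earlier-born, deeper neurons, contrary to what dilution suggests. Small, supercoiled DNA apparently penetrates farther from the ventricle. Purkinje cells finish in a monolayer, so here the difference should appear as territory. I expect green-only cells to concentrate in the posterior vermis, whose progenitor zone is thicker.

1. My main decision is mobility. I will keep the unequal lengths because we want different populations. If we later need co-expression, I will match both length and supercoiling.
2. I will keep the stocks cold and inspect them uncut on a gel, since relaxed green plasmid could lose its advantage.
3. Equal molarity requires mass concentration proportional to length. Using 1 µg/µL green and 2.6 µg/µL red keeps me under the ceiling of about 4 µg/µL. The mobility difference will remain.
4. If red is too faint, I will try a small Cre-switchable two-color reporter at about 2 µg/µL with a larger Cre plasmid at 15–25 ng/µL. These are cortical starting doses, so I will titrate each stock toward equal color counts, comparing sides where targeting allows. Around 150 ng/µL risks losing the unswitched color and weakening the other.
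5. In cortex I would measure depth from the pia, but here I will record each soma's lobule and distance from the midline. I will compare populations within brains and count animals as replicates, because embryo age and field strength vary.
6. I will check that an equal-length fluorescent pair co-expresses across territories, then reverse the fluorophores in the unequal pair to see whether brightness explains the map.

The evidence is modest, especially for supercoiling, and penetration has only been inferred from expression. Nothing converts my 8 kb difference into a boundary, so I need a pilot before promising a map.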